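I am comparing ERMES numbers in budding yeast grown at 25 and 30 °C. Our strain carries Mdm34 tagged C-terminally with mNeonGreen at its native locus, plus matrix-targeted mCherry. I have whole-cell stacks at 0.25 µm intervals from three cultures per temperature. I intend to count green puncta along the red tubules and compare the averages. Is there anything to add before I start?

Your plan is suitable. Extra verification of the reporter matters when Mmm1 carries a C-terminal tag, because that ER protein forms partnerless foci away from mitochondria in about a quarter of cells. You are imaging Mdm34 and can already see the mitochondria, so you need no new strain.

Apply consistent detection settings at both temperatures, and count puncta on or beside tubules within single slices, recording each punctum once. Calculate a mean per cell for each culture, then compare temperatures using cultures as replicates. Report the result as mitochondria-associated ERMES foci.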